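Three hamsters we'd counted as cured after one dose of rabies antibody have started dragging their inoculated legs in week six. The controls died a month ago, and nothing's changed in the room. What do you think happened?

My best bet is delayed rabies. Weakness starting in the inoculated leg is the classic onset, and a single antibody dose can hold virus in check without clearing it, letting disease emerge as levels fall, even two months or more after infection in animals with normal immunity. Treat them as infectious, call the vet today and apply your humane endpoint.

The possibilities, likeliest first, are:

1. The antibody waned before the hamsters' own immunity controlled the virus. Passive antibody can also blunt that response. Low neutralising titres with virus that remains antibody sensitive would support this, and adding vaccine or a second dose is the fix to test.
2. An escape variant emerged, mainly a concern with a single monoclonal. Suspect this if antibody persists and the epitope has changed, and move to a noncompeting cocktail or polyclonal immunoglobulin.
3. They have injuries or another neuropathy, which is worth pursuing by histology if brain and cord test negative.

Collect terminal serum, brainstem, cerebellum, lumbar cord and dorsal root ganglia. Fluorescent antibody testing and RT-qPCR will give the quickest answer, then compare the glycoprotein sequence from positives with your challenge stock.

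Count confirmed cases as treatment failures with delayed onset. Outliving the controls doesn't establish cure, and relapse varies between models, so measure it in yours. Check the remaining hamsters twice daily, extend follow-up to at least 90 days, and test their nervous tissue by RT-qPCR before calling them cured. Anyone bitten or scratched by these animals should contact occupational health immediately.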